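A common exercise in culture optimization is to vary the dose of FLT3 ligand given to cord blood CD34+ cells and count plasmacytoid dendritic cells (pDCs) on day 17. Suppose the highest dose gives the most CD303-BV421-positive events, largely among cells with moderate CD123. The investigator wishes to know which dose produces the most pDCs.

Restain after combining human IgG with a commercial Fc blocker. Use 2.5 µL each in 50 µL, titrating the IgG, for 15 minutes at room temperature, and do not wash. CD123-intermediate cells can bind the antibody nonspecifically, probably through CD64, despite conventional blocking. Fluorescence-minus-one controls miss this because they omit that antibody. Expect false signal to nearly vanish, and rank doses by CD123-high cells that retain CD303. Evidence is limited, so compare unblocked and singly blocked aliquots, and check persistent intermediate staining against CLEC4C mRNA.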